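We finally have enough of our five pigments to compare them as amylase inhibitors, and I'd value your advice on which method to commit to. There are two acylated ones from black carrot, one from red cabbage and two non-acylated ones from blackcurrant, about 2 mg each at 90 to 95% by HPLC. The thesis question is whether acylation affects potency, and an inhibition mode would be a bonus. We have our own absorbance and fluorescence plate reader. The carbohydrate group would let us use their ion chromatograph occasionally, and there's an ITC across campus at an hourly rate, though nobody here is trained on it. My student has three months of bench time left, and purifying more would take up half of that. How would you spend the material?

I'd rank them on starch using the ion chromatograph, supported by a kinetic CNPG3 plate assay. Black carrot pigments, even after HPLC purification, can inflate apparent rates at 405 nm enough to hide inhibition, and enzyme-free blanks don't correct it. That could pass for an acylation effect. It may not happen with every preparation, so check yours by both methods at matched concentrations.

For each pigment, allow about 0.8 mg for potency, 0.5 mg for mode and 0.3 mg for cross-checks, keeping the rest in reserve. At 50 µL, eight doubling dilutions from 1 mM use about 0.1 mg at a molecular weight of 1,000. Three independent curves with matched enzyme-free blanks therefore take about 0.6 mg before pipetting losses. At 405 nm, use half-area plates and expect pigment colour to limit you to about 50 µM.

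Spend the first two weeks working up conditions on crude extract and acarbose. Use pancreatic amylase at pH 6.9 with chloride and calcium, substrate near Km, and a fixed ten-minute preincubation. Keep pigments as frozen, mildly acidic aliquots, equilibrate them in buffer for an hour, check the final pH, and compare in molar units. Compare chloronitrophenol standard slopes with and without each pigment. Fluorescent starch is the alternative plate assay, provided you correct for quenching with predigested substrate.

Give the next month to potency, freezing stopped digests for two or three chromatograph days. Measure maltose release at one or two shared pigment concentrations first, then full curves as access allows. If access is too scarce, get help with single-injection ITC, which follows the rate by heat. Inject enzyme into 1 mM substrate with and without 100 µM pigment, about 0.03 mg per small-cell run.

After that, determine mode for just the best acylated and non-acylated pigments, provided their plate results agree with the non-optical ones, using six substrate concentrations at four inhibitor levels, including zero, fitted globally. That should leave about three weeks for repeats.

Two other things could undermine the conclusion. Acylated pigments survive neutral pH better, so check by HPLC how much of each remains after the incubation, or stability could pass for potency. Your blackcurrant pigments also differ from the others in their sugars, and possibly their aglycone, so these five alone can't isolate acylation. The best use of the reserve is to deacylate one carrot pigment by brief alkaline hydrolysis under nitrogen, then acidify, desalt, quantify and test it beside its parent. Practise on crude extract first, because that matched pair would be the strongest evidence in the thesis.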